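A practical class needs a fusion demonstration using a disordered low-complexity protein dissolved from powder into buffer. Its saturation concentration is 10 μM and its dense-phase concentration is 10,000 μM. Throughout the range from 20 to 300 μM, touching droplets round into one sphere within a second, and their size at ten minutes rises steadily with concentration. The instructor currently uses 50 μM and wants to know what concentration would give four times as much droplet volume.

The calculation follows from how protein divides between two phases. Let droplets occupy a fraction f of the sample at concentration Cdense, with the remainder at Csat. Conservation of protein gives the total concentration:

C = f × Cdense + (1 − f) × Csat.

Rearranging gives f = (C − Csat)/(Cdense − Csat).

This is an equilibrium result. It becomes a poor guide to imaging when a sticky domain, dissolved at high concentration, stalls as tiny droplets that cannot merge. In that situation, using less protein can improve both size and fusion. Here, droplets merge promptly and grow larger with concentration all the way to 300 μM, so there is no such arrest and the ordinary calculation applies.

At 50 μM, f = 40/9,990, or about 0.4%. Since the denominator is fixed, quadrupling f requires quadrupling the excess above saturation:

C = 10 + 4 × (50 − 10) = 170 μM.

This gives a droplet fraction of about 1.6% and lies inside the range known to fuse. The instructor should prepare 170 μM in the same buffer and run the demonstration as usual.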